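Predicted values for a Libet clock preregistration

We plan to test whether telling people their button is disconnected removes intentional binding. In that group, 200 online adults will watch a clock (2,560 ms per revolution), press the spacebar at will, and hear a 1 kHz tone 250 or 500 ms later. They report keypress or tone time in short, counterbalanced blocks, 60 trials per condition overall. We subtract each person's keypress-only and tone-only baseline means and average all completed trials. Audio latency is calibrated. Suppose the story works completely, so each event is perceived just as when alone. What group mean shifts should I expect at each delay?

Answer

If each event is perceived just as when alone, the perceptual shift is zero by definition. Your analysis averages reports, though, so it matters what else ends up in those means and whether the baselines contain it too.

Constant biases from keyboard lag, display lag or someone's way of reading the clock appear in both conditions and subtract out, and you have calibrated the audio. Wraparound is harmless provided errors are taken the short way round from the true event, since 500 ms is well within the 1,280 ms half revolution. Random guesses then average to zero error, mainly adding noise.

Reports of the wrong event behave differently. With short, alternating instructions and unsupervised participants, some people will occasionally give the tone's position when you wanted the keypress, or the reverse. A baseline trial contains only one event, so it cannot produce this mistake. On a trial with both, a mistaken keypress report is late by the whole delay, and a mistaken tone report is early by the same amount. Those are exactly the directions of binding. Counterbalancing does not cancel them, and averaging all completed trials keeps every one.

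If a fraction p of reports are swapped, the keypress shift is about p times the delay, and the tone shift is its negative. At an illustrative 5%, that gives +12.5 and −12.5 ms at 250 ms, and +25 and −25 ms at 500 ms. Even 2% gives combined apparent binding of 10 and 20 ms, which 200 participants could well detect. You would risk concluding that the story had partly failed.

I would preregister small positive keypress shifts and roughly mirrored negative tone shifts, doubling from the shorter delay to the longer. I'm confident of the direction, much less so of the size, because your swap rate is unknown. Add a mixture model with a component centred on the other event, and reserve the prediction of zero for correctly targeted reports.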